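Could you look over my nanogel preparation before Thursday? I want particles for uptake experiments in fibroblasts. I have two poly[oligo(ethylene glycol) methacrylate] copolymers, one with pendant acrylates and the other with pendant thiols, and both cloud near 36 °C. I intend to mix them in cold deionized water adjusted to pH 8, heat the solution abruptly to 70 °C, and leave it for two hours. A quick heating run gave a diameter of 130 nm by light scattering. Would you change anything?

Your thiols are attached to a polymer that collapses at the same temperature as its acrylate partner. The two should aggregate together, bringing both reactive groups into each particle, so go ahead in water.

Aqueous heating causes trouble when the crosslinker is a small, water-soluble dithiol, which probably stays largely outside the collapsing chains. That case calls for dripping polymer, dithiol and amine together from tetrahydrofuran into hot water. You have no small crosslinker to leave behind.

Combine the cold solutions at about one thiol per acrylate, using fresh thiol polymer because thiols oxidize in air. Keep the mixture dilute and low in salt, since salt encourages larger aggregates. Heat promptly after mixing, as the addition can begin at pH 8, and use your two-hour hold as a starting point.

Finish with the routine check of size and scattering intensity while hot, at 20 °C, and after reheating. Crosslinked particles will swell and contract again while continuing to scatter well above background. Transfer them to culture medium only after curing and purification.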